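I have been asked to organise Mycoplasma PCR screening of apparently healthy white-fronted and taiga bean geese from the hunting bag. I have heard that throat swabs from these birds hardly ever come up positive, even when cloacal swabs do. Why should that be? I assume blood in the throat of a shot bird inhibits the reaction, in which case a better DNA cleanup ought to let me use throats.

Most people would try the cleanup first, as I was about to. Throat swabs do miss nearly all the carriers found at the cloaca, but I have been treating a guess about the cause as settled. The better bet is that these mycoplasmas mostly occupy the cloaca and reproductive tract. Inhibitors or scant material might contribute, though I doubt they account for so large a difference. Cleaner throat extracts could therefore still make common carriage look rare. I will take cloacal swabs, run the genus PCR, and report detected carriage.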